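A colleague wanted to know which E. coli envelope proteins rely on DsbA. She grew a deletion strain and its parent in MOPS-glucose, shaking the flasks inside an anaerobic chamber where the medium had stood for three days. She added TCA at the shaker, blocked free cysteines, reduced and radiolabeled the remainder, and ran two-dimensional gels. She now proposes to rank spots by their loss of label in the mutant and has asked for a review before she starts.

Her proposal is sound. Comparisons like this can mislead when cells grow in air, because some periplasmic proteins then form disulfides without DsbA. If that background reaction is much faster than growth, a real substrate looks almost normal in the mutant. The remedy in that case is to grow both strains in filled, sealed tubes.

Her flasks, however, were shaken in an anaerobic chamber, in medium that had equilibrated there, and the cells met acid before they met air. Oxygen had no opportunity to conceal the defect, so she has no reason to regrow them.

She should normalize label and stain to abundant cytoplasmic proteins such as EF-Tu, GapA and GroEL, since total label itself falls when DsbA is lost. She can then calculate label per unit protein for each spot and divide parent by mutant. Reproducible ratios of at least 1.5 identify candidates, which she should check for envelope localization and conserved cysteine pairs. Spots missing from the mutant also deserve attention, because substrates lacking disulfides may be degraded.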